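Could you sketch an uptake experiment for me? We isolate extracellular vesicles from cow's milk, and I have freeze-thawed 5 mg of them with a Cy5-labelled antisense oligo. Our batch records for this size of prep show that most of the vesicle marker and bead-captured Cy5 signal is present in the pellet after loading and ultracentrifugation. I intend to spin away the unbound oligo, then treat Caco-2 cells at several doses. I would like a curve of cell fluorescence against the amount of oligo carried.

Go ahead with your spin. That step causes trouble with tiny preps, around 15 µg, where pelleting can leave almost no signal and the safer course is to dose the unpurified mixture. You have milligrams, and your records already establish recovery of both vesicles and cargo at that scale. Your curve also requires a known loaded dose, which calls for purification.

1. Prepare a blank containing the same oligo and buffer but no vesicles, and give it the same freeze-thaw treatment. Set aside a little of the real mixture for your batch record.
2. Ultracentrifuge the sample and blank using your established rotor, tubes, volume and run time. Wash as you normally do, and resuspend both in equal volumes of a cell-compatible buffer.
3. Run your routine marker and bead measurements to confirm that this batch behaves like the others.
4. Lyse an aliquot with detergent and measure Cy5 against oligo standards in the same detergent. Subtract the blank. The dose per well is this corrected concentration multiplied by the volume you add.
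5. Make a twofold dilution series from the whole batch. Apply each dose to about 100,000 cells in 250 µL of medium with vesicle-depleted serum, and dilute the blank in parallel.
6. Add wells of untreated cells, lipofected cells, and cells given free oligo at each measured dose. The last set tells you whether the vesicles outperform naked cargo.
7. After 4 hours, rinse and detach the cells and run them on the cytometer. Plot blank-corrected fluorescence against dose, and record the fraction of cells that are positive.

Describe the outcome as cell-associated oligo, since fluorescence alone cannot show that it has reached the cytosol. If you later shrink the prep to tens of micrograms, check recovery again, because your present records would no longer apply.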